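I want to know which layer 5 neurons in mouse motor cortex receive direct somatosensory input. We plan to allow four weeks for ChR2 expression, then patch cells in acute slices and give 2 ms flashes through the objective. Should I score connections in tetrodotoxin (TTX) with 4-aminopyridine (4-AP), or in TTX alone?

One of your drugs is there to make up for a side effect of the other, and a step like that can become redundant when the preparation changes. So the choice depends on whether TTX will silence the direct inputs along with the indirect ones.

In the living mouse, it needn't. With about 20 mW of light, direct responses survive 1 mM topical TTX while indirect ones vanish, and routine 4-AP merely adds a convulsant. Nobody has established why the intact brain behaves differently.

You, however, will be recording in slices, where TTX ordinarily abolishes light-evoked release and 4-AP brings back the direct part. Leaving it out could make connected cells look unconnected. Use the standard pair, typically 1 µM TTX and 100 µM 4-AP in the bath, and score the responses that return as monosynaptic.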